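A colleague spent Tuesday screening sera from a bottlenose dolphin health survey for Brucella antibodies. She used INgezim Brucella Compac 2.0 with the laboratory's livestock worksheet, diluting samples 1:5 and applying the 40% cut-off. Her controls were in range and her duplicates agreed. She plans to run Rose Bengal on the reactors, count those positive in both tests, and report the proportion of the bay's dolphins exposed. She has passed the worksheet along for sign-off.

The plates should be repeated at 1:20 before sign-off. At 1:5, something like a fifth to a quarter of dolphins never exposed to Brucella can be called positive. The assay registers any interference with its antibody as inhibition, and concentrated dolphin serum appears to supply some. Agreeing duplicates and valid controls would not expose this. Moving to 1:10 only reduces the problem, while 1:40 begins to sacrifice real positives.

The repeat needs 5 µL serum in 95 µL diluent per well, with the cut-off unchanged. She should support that setting with these steps.

1. Assemble sera from culture-confirmed dolphins and from dozens of dolphins in human care. The latter must have tested negative before, have had no wild contact and have no history suggesting brucellosis. Healthy-looking survey animals are no substitute.
2. Assay each reference serum in duplicate at 1:5, 1:10, 1:20 and 1:40.
3. Express the readings as percent inhibition, 100 × (1 − sample optical density / negative control optical density), and chart both groups at each dilution.
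4. Find the dilutions where all the negatives stay negative, and select the one retaining the most confirmed cases.
5. Challenge that selection with independent reference samples where possible, and attach confidence intervals to the estimates.

She should also drop the requirement that both tests agree. Rose Bengal misses some infected dolphins and is unusable on badly hemolyzed serum, so that filter would discard true reactors along with false ones.

Her report should describe exposure and mark 1:20 as provisional. Its sensitivity is supported by only a small amount of evidence from stranded striped dolphins, so mild or recent responses in her live animals might be overlooked. Should a reactor later be found dead, cerebrum and cerebrospinal fluid are the priority samples for confirming infection by culture and PCR.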